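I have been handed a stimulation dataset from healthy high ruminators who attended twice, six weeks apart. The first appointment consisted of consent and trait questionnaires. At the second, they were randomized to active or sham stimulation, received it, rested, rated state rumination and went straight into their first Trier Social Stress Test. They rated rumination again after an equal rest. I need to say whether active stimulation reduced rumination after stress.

Two appointments six weeks apart make me check how often these people faced the panel. When the stressor is repeated, reliable rumination increases over an early baseline can almost disappear even while heart rate responds. A baseline taken well before the speech can also hide a rise if scores fall in between.

Here the first appointment was paperwork. Everyone met the stressor once, and the resting rating came directly before it. There is no second exposure to discount and no unmeasured stretch before the speech, so the ordinary parallel-group analysis fits.

I will plot the raw scores and confirm that rumination rose in the sham arm. Then I will fit a mixed model with treatment, time and their interaction, plus a random intercept for each participant. The interaction estimates how much stimulation changed the rise, and I will report it with its 95% confidence interval. Because the first rating followed stimulation, I will also show each arm's means at both times. That answers the question as it was put.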